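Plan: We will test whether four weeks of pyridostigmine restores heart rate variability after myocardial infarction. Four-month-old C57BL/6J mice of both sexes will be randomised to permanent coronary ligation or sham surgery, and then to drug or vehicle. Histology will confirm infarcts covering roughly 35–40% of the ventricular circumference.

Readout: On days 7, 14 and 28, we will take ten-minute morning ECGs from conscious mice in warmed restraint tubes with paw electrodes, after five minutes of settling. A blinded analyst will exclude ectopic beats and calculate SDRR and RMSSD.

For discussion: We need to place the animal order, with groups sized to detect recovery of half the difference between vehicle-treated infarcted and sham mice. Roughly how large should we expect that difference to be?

Infarcts covering 35 to 40% of the circumference should be large enough to disturb autonomic control, so a mild injury is unlikely to be our problem. Ectopic beats could inflate variability in the infarcted mice, but we are excluding them blind, and warming the tubes takes care of cold stress.

The difficulty is how much variability our shams will have left to lose. RMSSD, and much of SDRR, depends on acetylcholine released by the vagus at the sinus node. A mouse that has spent five minutes in a tube is likely to have withdrawn most of that input and to be running at around 700 beats per minute. An RMSSD of several milliseconds at rest could fall to one or two, leaving little room for infarction to lower it. Some of the remainder will be error in timing R waves through paw electrodes.

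The same problem applies to the drug. Pyridostigmine preserves acetylcholine that has already been released, so it will have less to work with during restraint. It also reaches skeletal muscle, where a high enough dose can cause twitching that adds noise to the ECG. We could therefore miss a real benefit, or possibly mistake timing noise for a small one. Longer settling or habituation might help, but we cannot count on either to restore resting vagal tone.

With this readout, we should expect a small difference, plausibly under a millisecond in RMSSD and possibly indistinguishable from zero. Results on that compression in restrained C57BL/6 mice differ between labs, though, and the number is even less certain. Since we want to detect half the gap, the cost is steep. If the gap were half a standard deviation, we would need about 250 mice per group for 80% power, compared with about 17 if it were two standard deviations.

We should hold the main order and switch to telemetry in undisturbed home cages. A first cohort of about eight sham and eight surviving infarcted mice, including both sexes and implanted two weeks before surgery, would give us a rough gap and its spread during quiet morning periods. We can then size the main order from a cautious reading of those values.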